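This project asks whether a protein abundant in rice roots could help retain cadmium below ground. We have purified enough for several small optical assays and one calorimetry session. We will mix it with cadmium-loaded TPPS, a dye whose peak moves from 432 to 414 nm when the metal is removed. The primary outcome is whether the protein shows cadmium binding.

The obvious test is to look for 414 nm absorbance in plain buffer. However, protein can capture released dye and red-shift it, concealing real binding. We will therefore include 0.1% SDS to suppress that interaction and classify detergent-free negatives as inconclusive.

A positive call will require a 414 nm gain and a 432 nm loss relative to reagent alone. A negative will count only if adding EDTA to the same mixture reveals the 414 nm peak. Because folding in SDS is unverified, calorimetry without dye or detergent will check either outcome.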